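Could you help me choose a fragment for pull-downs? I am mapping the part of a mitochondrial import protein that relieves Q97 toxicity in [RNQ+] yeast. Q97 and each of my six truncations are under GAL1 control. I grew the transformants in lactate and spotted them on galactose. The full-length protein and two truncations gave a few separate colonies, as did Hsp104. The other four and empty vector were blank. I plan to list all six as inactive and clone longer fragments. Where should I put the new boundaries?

Hold off on cloning, because two of your fragments may already contain the active region. Q97 aggregates within hours, before a protein induced alongside it has much time to work. Even Hsp104 looks poor on your plates, so sparse growth cannot define a boundary.

1. Count the existing colonies. Their recurrence across independent transformants, with none on empty vector, would support activity.
2. Transform all constructs and controls afresh into one [RNQ+] stock, and grow them in selective lactate at 30°C.
3. Move part of each culture into selective 2% galactose overnight. This is the decisive change, probably because it allows Rnq1 seed loss and outgrowth of protected cells.
4. Match densities and spot tenfold dilutions from both media on selective galactose and glucose. Glucose spots may differ because Q97 kills during preculture.
5. Map the region from fragments that reproducibly grow evenly after preinduction while empty vector stays inhibited.

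Evidence for this approach is limited, so check that Hsp104 now grows uniformly and adjust the induction time if necessary. Take the shortest active fragment into pull-downs once you have confirmed it by retransformation and shown that Q97 is still expressed.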